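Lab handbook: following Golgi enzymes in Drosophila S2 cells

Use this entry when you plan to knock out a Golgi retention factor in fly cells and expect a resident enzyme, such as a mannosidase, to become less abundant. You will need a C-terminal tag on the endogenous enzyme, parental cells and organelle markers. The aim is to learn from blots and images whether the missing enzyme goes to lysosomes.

1. Do not let bafilomycin images decide alone. Long treatment can leave a poorly retained protein in the Golgi, masking its usual destination. The basis is narrow, just unquantified GNPTαβ staining in one human knockout line, so check fly cells in step 5.
2. Blot untreated mutant and parental lysates at long exposure. Small mutant-enriched tagged bands are probably digestion products, from an unknown compartment.
3. Isolate lysosomes from both lines and blot for intact enzyme and fragments, because this tests delivery directly.
4. Always treat parallel cultures with E64d, leupeptin and pepstatin A for 24 hours before isolation and staining. Untreated lysosomes may digest too quickly to give a signal.
5. Stain untreated, protease-inhibited and bafilomycin-treated cells with Golgi and lysosomal markers. Include parental and enzyme-null controls, since background can resemble Golgi signal.
6. Accept lysosomal staining under protease inhibitors even if bafilomycin shows Golgi. Without lysosomal staining, record delivery if mutant lysosomes hold extra enzyme or fragments in either arm, and otherwise record the route as undecided.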